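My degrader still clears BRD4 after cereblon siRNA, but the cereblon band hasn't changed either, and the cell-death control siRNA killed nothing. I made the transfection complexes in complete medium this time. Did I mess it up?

Probably, yes, but it's easily fixed. Serum interferes with complex formation, and an unchanged cereblon band plus a death control that killed nothing means the siRNA almost certainly didn't get in. This run says nothing about whether your degrader needs cereblon.

1. Remake the complexes in Opti-MEM or other serum-free medium. For one well of a six-well plate, dilute 25 pmol siRNA and 5 to 7.5 µl RNAiMAX separately in 125 µl each, combine, and wait 5 to 15 minutes.
2. Add them to cells at 30 to 50% confluence. The cells themselves can stay in complete medium.
3. Check the death control at 72 hours. If those cells look healthy again, try fresh lipid and siRNA, titrate the lipid, or electroporate if the line is hard to transfect.
4. Once delivery works, add degrader for two to four hours and blot for both proteins, aiming for at least 80% cereblon loss. If the death control works but cereblon stays, try another siRNA and verify the antibody.

Use the lowest degrader dose that clears BRD4, because a little residual cereblon can sustain degradation. If the result is still ambiguous, use CRBN knockout cells. Meanwhile, an hour's pretreatment with 10 µM pomalidomide should protect BRD4 if the degrader acts through cereblon.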